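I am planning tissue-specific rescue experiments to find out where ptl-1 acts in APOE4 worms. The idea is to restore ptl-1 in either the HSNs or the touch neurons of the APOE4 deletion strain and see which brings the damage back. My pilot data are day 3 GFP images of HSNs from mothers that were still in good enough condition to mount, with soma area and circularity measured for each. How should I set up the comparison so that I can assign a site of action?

First change the endpoint. Deleting ptl-1 makes the soma look larger and dimmer even without APOE4, so a construct could restore soma shape without restoring damage and point you to the wrong tissue. Use the course of the proximal axon, the roughly 11 µm between soma and vulval muscles.

1. Include control, deletion-only, APOE4 and combined strains, plus each rescue construct with and without APOE4.

2. Put all imaging groups on FUdR from mid-to-late L4. Your pilot probably omitted the sickest mothers, and larvae may have distorted the neurons in others.

3. Image 80–100 animals per genotype on adult day 3, and code the files.

4. Train on controls. A little over half have a thicker anterior segment followed by a ventral right-angle turn. The others have one thin ventral segment. Both are normal.

5. Mark an axon abnormal if it has an extra turn of about 90°, an atypical stretch at about 45°, or an anteriorly directed hook. Do this even when it is continuous. Setting these aside as pathfinding errors throws away your signal.

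6. Compare abnormal axons over scored axons by chi-squared test. Trace lengths too, since affected axons tend to be longer.

7. Separately score blebbed, beaded or absent processes and missing cells. These can follow dysfunction by day 3, but not reliably. Look for missing somas with differential interference contrast, because both APOE4 and the deletion reduce fluorescence.

8. Count bagging in unsterilized siblings. Each useful readout should give a similar strain order, with deletion-only animals near control.

9. Image L4 and day 1 animals, and measure soma distance from the vulva and nerve cord. Defects at L4 or displaced somas would suggest a developmental problem.

A tissue is implicated if restoring ptl-1 there pushes both abnormal paths and bagging back toward APOE4 levels, and does so only with APOE4 present. Report the shapes as age-related axon dysmorphia. They do not establish cell death, and their link to function rests on one laboratory's population comparisons, so don't skip step 8.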